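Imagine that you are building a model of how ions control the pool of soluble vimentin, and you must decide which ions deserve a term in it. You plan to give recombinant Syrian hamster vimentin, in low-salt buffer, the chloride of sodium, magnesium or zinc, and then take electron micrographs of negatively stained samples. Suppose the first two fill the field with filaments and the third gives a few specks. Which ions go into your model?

All three belong there. If you dropped zinc, you would be leaving out an ion that makes this protein associate reversibly. Zinc gives you specks on a grid, but on a glass slide it gives you fibres long and thick enough for a light microscope.

Here is how you see them. Mix five microlitres of ten micromolar vimentin with five microlitres of five millimolar zinc chloride, right on the slide. Put on a coverslip, wait fifteen minutes at room temperature, and use differential interference contrast. You wash nothing.

Now, your model concerns the soluble pool, so back those pictures with a spin. Incubate the protein for an hour with 500 micromolar zinc chloride, centrifuge at 100,000 g for half an hour at four degrees, and compare pellet with supernatant. Aggregates come down along with filaments, so what you have measured is association.

Keep your micrographs for sodium and magnesium, then, and give zinc a reversible association term supported by the slide and the pellet.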